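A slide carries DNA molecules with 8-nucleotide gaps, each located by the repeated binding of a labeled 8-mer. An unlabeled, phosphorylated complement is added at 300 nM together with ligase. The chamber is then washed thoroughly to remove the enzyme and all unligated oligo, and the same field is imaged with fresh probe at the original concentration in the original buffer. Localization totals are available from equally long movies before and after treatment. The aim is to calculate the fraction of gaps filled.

Use ordinary site blocking, and calculate the filled fraction as f = 1 − L/L₀, where L₀ and L are the background-corrected totals before and after treatment.

To derive this, let N open gaps each produce events at frequency ν, with mean dwell τ. A movie of duration T and frame interval Δt yields L₀ = NντT/Δt. Sealed gaps are silent, so afterward L = (1 − f)Nν′τ′T/Δt. Dividing gives L/L₀ = (1 − f)(ν′/ν)(τ′/τ).

The last factor matters when free complementary oligo shares the solution with the probe. At 100–600 nM it can shorten dwells without a designed toehold, although findings vary between laboratories and need checking in each system. The simple formula would then overstate occupancy.

Here the free oligo was washed away before imaging, so none remains to disturb a bound probe. Open gaps experience their original conditions, making ν′ = ν and τ′ = τ, and the ratio reduces to 1 − f. The existing movies let you confirm the unchanged dwell. As usual, use a ligase-free control to account for molecules lost in washing.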